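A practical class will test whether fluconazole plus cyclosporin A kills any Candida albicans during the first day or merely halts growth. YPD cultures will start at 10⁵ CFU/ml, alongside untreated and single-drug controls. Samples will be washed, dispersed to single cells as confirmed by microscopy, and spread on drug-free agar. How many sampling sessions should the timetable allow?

Clumping could lower colony counts without any deaths, but the microscope check excludes it.

A brief timetable also raises the question of whether the effect holds up, since responses to a persistent stress often subside. This combination does permit regrowth by 72 h, and anyone ranking partners for lasting killing would overrate it by stopping early.

That error requires a claim about durability, however, and the class asks only whether cells die on the first day. A viable count well below the inoculum shows that they do. The survivors may multiply afterwards, but that cannot undo the deaths or change the answer.

Two sampling sessions are enough, at 0 and 24 h. Have students plate dilutions from triplicate cultures, read the plates once colonies appear, and report killing if the fall from the starting count clearly exceeds the variation among replicates.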